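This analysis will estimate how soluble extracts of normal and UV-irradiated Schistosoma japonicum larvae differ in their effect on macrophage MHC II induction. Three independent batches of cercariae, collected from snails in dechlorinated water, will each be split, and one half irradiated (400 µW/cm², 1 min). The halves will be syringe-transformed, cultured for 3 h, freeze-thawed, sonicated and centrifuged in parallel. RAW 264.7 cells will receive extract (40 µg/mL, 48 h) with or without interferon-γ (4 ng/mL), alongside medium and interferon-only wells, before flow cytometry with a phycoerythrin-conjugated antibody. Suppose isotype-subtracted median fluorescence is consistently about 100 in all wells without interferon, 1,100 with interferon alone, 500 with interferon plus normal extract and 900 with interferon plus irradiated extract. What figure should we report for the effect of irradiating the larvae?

I first want to know whether the preparation suits this parasite. Syringe transformation was worked out largely on Schistosoma mansoni, and relies on cercariae staying suspended and losing their tails under shear. S. japonicum cercariae also lose their tails, but they are sticky and gather at the surface film, so recovery could be uneven. That would mainly change yield, which dosing at 40 µg/mL corrects for. To explain the result, handling would have to change the extract's composition substantially, in the same direction, in three parallel pairs. I think that unlikely.

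Next I wonder about endotoxin, since snail water isn't sterile and lipopolysaccharide can dampen interferon-driven MHC II induction. The flat baseline doesn't exclude it, because it can inhibit induction without shifting basal expression. However, each pair starts with the same water and bacteria, and a brief UV exposure won't appreciably destroy endotoxin. UV could reduce bacterial growth in one half, but three hours gives environmental bacteria little time to adapt and multiply, and dead bacteria still contribute endotoxin. I would probably need a severalfold imbalance to get this gap. Shared contamination could contribute to the suppression by both extracts, but is an unlikely explanation for their difference.

The baseline is 100 throughout, so I can subtract it from each condition. Interferon alone induces 1,000 units, compared with 400 in the presence of normal extract and 800 with irradiated extract.

I would report that irradiating the larvae reduced the extract's suppression of interferon-γ-induced MHC II from 60% to 20%, a difference of 40 percentage points, or 400 fluorescence units. Equivalently, irradiation removed about two-thirds of the suppression at this dose. I would calculate that difference within each batch and give the mean and interval from the three pairs.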